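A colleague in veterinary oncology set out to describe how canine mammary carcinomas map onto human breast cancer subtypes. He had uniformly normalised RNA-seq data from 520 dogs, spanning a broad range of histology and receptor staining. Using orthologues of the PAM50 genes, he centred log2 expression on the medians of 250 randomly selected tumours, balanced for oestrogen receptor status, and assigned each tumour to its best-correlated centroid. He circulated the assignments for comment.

Most people would start with subset medians too, but redrawing the subset flips tumours poised between centroids. In human RNA-seq, expect around 5% to switch, or 1% after recentring.

Provided all major subtypes appear, he should group all 520 tumours by their current labels, compute gene means per group, and average the groups equally, omitting a sparse Normal-like group. He should then subtract these averages from the original log2 expression and reassign subtypes.

The benefit in dogs is uncertain, so he should compare agreement across ten random starts. Consistency would not prove that human categories fit canine biology.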